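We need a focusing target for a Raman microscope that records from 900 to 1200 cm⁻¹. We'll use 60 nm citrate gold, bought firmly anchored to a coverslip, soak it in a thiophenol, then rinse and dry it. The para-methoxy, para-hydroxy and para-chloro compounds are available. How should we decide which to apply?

You'll be replacing a charged surface layer, which can make particles aggregate when repulsion is all that separates them. In suspended citrate gold, electron donors such as methoxy and hydroxy do exactly that, despite being polar, so reporters are shortlisted by positive Hammett constant.

That failure requires particles that can move and collide. Yours are fixed to glass before they meet the thiol, so there is no dispersion to lose, and the Hammett ranking needn't limit your choice.

Select by spectrum in the ordinary way. Soak a piece in each compound, rinse, dry, and keep whichever gives the strongest, cleanest band in your window. The ring band near 1080 cm⁻¹ is a good place to look.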